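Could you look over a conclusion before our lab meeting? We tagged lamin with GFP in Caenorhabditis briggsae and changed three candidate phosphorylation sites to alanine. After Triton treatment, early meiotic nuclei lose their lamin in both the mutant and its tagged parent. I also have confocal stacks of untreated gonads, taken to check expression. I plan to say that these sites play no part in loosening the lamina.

That claim could dismiss sites that contribute. Remaining phosphorylation may let detergent remove lamin even when its normal movement into the nuclear interior fails.

Make your untreated gonads a main readout. In single equatorial planes, calculate (rim − background)/(interior − background) for each nucleus. Divide each gonad's transition-zone mean by its mitotic mean, then compare genotypes with gonads as replicates. Mutant values nearer 1 than the parent's indicate a defect despite normal extraction. This rests on limited C. elegans evidence, so first confirm that your parent strain falls below 1.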